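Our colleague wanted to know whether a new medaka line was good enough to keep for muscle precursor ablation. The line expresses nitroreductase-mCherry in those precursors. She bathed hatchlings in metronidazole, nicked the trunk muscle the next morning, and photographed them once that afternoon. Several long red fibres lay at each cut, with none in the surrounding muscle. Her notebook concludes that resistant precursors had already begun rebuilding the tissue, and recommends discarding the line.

An existing muscle fibre can turn red without any precursor ever fusing with it. In larval zebrafish, this happens within hours of wounding ablated animals, apparently because damaged fibres admit mCherry released by dying cells. An effective line could therefore produce her pictures. Uptake is inferred rather than directly shown, and it needs checking in medaka.

For now, the notebook should read: "Red fibres confined to the cut are probably injured fibres that took up released mCherry, although earlier labelling cannot be excluded." They establish neither resistance nor rebuilding.

She should keep the line and repeat the work with drug and vehicle groups, each with cut and uncut muscle. She needs 3D images of the same sites at fixed settings after treatment but before cutting, a few hours afterwards, and daily for three days. She should exclude and report fibres that were already red, along with those that redden early at ablated wounds and then fade. Only lasting new label, arriving when it does in vehicle fish, suggests repair.

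The line itself should be judged by counting intact mononucleate precursors against vehicle, ignoring roaming phagocytes and confirming with an independent reporter.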